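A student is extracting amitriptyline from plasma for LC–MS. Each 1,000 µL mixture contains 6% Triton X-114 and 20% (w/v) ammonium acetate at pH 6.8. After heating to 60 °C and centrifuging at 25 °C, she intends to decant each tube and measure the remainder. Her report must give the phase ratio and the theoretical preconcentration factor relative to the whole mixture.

**1. What is likely to remain after she decants, and what should she do about it?**

Two liquids are likely to remain. At this salt concentration, the surfactant can settle between aqueous layers, and only the upper one pours away. She should confirm the arrangement by eye, decant, and slowly aspirate the lower layer with a microsyringe tip at the tube bottom. Measurement and dilution come afterward.

**2. Suppose the upper, surfactant, and lower layers hold 850, 100, and 50 µL. What should she report?**

The phase ratio is Vs/(Vupper + Vlower), which is 100/900, or about 0.11. Preconcentration before adding solvent is 1,000/100, or 10. Decanting alone would make the extract appear to be 150 µL, giving about 0.18 and 6.7 instead.

**3. Would matching replicates show that her extract was properly isolated?**

They would not, because each tube could retain a similar amount of salty liquid. She should centrifuge the isolated phase again and look for an aqueous layer, then assay the removed liquids for lost drug.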